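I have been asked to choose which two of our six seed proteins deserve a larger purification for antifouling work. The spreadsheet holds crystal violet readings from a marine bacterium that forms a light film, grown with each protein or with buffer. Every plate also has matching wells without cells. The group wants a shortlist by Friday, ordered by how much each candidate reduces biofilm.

A quick ranking, with each protein's sterile wells subtracted, could reward whichever protein holds the most dye. Protein can stain more without bacteria than with them, so that subtraction can invent inhibition.

I will blank everything against sterile medium with buffer and rank by treated culture minus buffer culture, across independent experiments. Beside each result I will list the interference, which is sterile protein minus sterile buffer. Only clearly negative culture differences earn a place. Where strong interference could hide a reduction, I will request counts of attached cells before rejecting that candidate.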